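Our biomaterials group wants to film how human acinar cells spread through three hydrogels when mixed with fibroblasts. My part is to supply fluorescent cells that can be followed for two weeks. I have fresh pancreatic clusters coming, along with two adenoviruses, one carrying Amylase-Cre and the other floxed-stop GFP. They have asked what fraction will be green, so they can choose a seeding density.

That fraction depends heavily on temperature. Warm acinar cells begin silencing amylase, so a long infection at 37°C costs me the promoter that makes Cre. Chilling preserves their identity while allowing adenoviral delivery. I'll therefore give both vectors on isolation day, at 100 infectious units per cell each, in serum-free medium for a whole night at 4°C. Then I'll wash, add serum-containing medium and allow five days at 37°C. A little under a third may turn green, but I'll count GFP cells per nucleus in these gels before promising that.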